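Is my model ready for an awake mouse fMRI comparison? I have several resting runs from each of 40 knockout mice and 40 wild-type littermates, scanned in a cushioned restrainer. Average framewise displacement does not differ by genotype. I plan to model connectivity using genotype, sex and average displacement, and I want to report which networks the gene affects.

It needs more, because knockouts could startle occasionally while controls jiggle constantly, giving equal averages but different artifacts. Measure each trace's magnitude, skewness, spectral balance and Hurst persistence, average per mouse, standardize, and extract principal components. Compare genotypes on these, and replace average displacement with roughly five component scores. Then regress those scores from connectivity and keep adding components while the features still predict the residuals under permutation-tested partial least squares. Report both models. The evidence is from people, so verify that your loadings replicate across split halves.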